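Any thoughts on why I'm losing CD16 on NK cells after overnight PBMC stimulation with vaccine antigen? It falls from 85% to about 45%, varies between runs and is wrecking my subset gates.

The likeliest cause is shedding by ADAM17, which cleaves CD16 when NK cells are activated. With vaccine antigen, this is often a real response to immune complexes formed with antibody in human serum, helped by cytokines from T cells and monocytes.

I'd consider these causes, in order:

1. Antigen is driving the shedding. If you use autologous serum or different lots of AB serum, varying antibody levels could explain the variation between runs. Use one heat-inactivated lot throughout, or FBS if you don't need antibody-dependent responses.

2. Thawing and culture are stressing the cells, in which case CD16 also falls without antigen. Standardise the thaw, rest, cell density and stimulation time, and exclude dead cells.

3. Staining is exaggerating the loss. Bound IgG can compete with clone 3G8, and fixation can reduce its binding. Wash well, stain cold before fixing, and compare with B73.1, bearing in mind that its binding varies with a CD16 polymorphism.

To separate these, run one donor with medium alone, antigen, and antigen plus an ADAM17 inhibitor, each in FBS and human serum. TAPI-1 at about 10 to 20 µM, added 30 minutes before antigen, is a reasonable start, with a matched DMSO control. Stain an aliquot before culture too. Rescue by the inhibitor confirms shedding, loss mainly with antigen plus human serum points to immune complexes, and loss in medium alone points to handling.

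Whatever you find, I'd take CD16 out of the subset definition for stimulated samples. Gate live, single, CD3/CD14/CD19-negative, CD56-positive cells, then split CD56 bright from dim. CD56 can also rise with activation, so CD57 and NKG2A are useful anchors. Report CD16 percentage and median fluorescence against the matched unstimulated well, since its loss is a useful readout and often tracks with CD107a.

If you must gate on CD16, keep the inhibitor in separate phenotyping wells, because it also blocks CD62L and TNF shedding and can alter function.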